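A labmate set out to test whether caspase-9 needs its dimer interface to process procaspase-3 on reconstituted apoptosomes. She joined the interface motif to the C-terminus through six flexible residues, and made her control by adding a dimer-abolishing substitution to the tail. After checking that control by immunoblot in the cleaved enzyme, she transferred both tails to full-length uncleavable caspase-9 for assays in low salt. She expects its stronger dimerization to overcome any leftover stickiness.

The control needs replacing, because the check in cleaved enzyme does not carry over. A form that binds its partner better may also bind a copy of that partner's motif better. Her mutant tail meets an unaltered surface at very high local concentration, and it can silence the uncleavable enzyme as thoroughly as the native tail. She would then mistake specific inhibition for harm done by the fusion.

She should keep the six-residue linker and scramble the motif, conserving composition while moving the main contact residues out of position. Next, she should run equal concentrations of unfused, native-tail and scrambled full-length uncleavable enzymes on apoptosomes in her low-salt buffer.

Loss of cleavage with the native tail, alongside normal cleavage with the scramble, establishes specificity. Any point-mutant inhibition would suggest lingering binding, although blots cannot measure that directly. Evidence for scrambles is sparse, so if hers inhibits, she should test a second one and the linker by itself.

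Her conclusion should implicate the interface without naming the partner, because Apaf-1 also binds there.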